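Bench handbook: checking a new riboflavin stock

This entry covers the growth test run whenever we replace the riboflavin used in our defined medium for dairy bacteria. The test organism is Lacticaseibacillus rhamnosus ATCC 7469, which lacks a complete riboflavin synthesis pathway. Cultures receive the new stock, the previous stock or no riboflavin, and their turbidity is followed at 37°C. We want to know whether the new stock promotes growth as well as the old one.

A supplied vitamin speeds growth only when the cell's own supply is holding it back. In bacteria that make the vitamin, this can depend on temperature, and a benefit seen in cool cultures can disappear at the optimum. Laboratories disagree on how widely that holds, so check any such strain below, at and above its optimum.

Our organism cannot make riboflavin. It depends on the medium at its optimum as well, so the ordinary test at 37°C is the right one and no temperature survey is needed.

1. Prepare riboflavin-free base medium in clean vessels. Traces of the vitamin would let the negative control grow and could disguise a weak stock.
2. Divide the medium into three portions. Add the new stock to one and the previous stock to another at the same limiting concentration, and leave the third unsupplemented. A large excess could hide a loss of potency. Protect all three from light, which degrades riboflavin.
3. Wash the starter cells in base medium and dilute them heavily and equally into each portion. This limits the vitamin carried over from the starter broth.
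4. Incubate replicate cultures at 37°C alongside uninoculated blanks, and read OD600 at regular intervals. Frequent readings make the exponential phase easier to identify.
5. Plan the duration as lag + doubling time × log2(target OD/starting OD), using the slower supplemented culture, and continue to the plateau. Stopping early confuses slow growth with failure.
6. Fit ln(blank-corrected OD) against time in the exponential phase, and take ln2/slope as the doubling time. Record the final density too, since a limiting vitamin sets the yield.
7. Accept the stock if both measures match the previous stock within normal replicate variation and the unsupplemented cultures barely grow. Log the medium and temperature so that later checks are comparable.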